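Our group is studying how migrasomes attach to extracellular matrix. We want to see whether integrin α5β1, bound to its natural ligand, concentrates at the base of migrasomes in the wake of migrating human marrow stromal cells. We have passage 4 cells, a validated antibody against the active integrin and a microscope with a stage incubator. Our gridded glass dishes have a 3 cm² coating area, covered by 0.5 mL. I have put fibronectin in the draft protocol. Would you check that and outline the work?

Fibronectin is the right surface for this experiment. The time to question it is when someone wants the largest possible number of migrasomes from each stromal cell. Those cells can make migrasomes through edge retraction alone, and poly-L-lysine may then be more productive. Your question concerns an integrin bound to its natural ligand behind moving cells. Fibronectin supplies that ligand and supports the movement, so you can proceed as drafted.

1. Coat at 5 µg/cm². Each dish needs 15 µg in 0.5 mL, so prepare a 30 µg/mL solution. Rinse away unbound protein before seeding.
2. Plate the cells in low-glucose DMEM with 10% fetal calf serum. Leave enough room for each to crawl without running over a neighbour's fibres.
3. Record a time-lapse series during the hours before fixation. Note the grid positions of migrating cells so that you can find their trails again.
4. Fix with paraformaldehyde roughly 24 hours after plating, adding liquids gently because the fibres are fragile. Longer culture on fibronectin tends to leave more migrasomes detached.
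5. Stain with your integrin antibody and fluorescent wheat germ agglutinin. Include a dish without primary antibody to assess background. The lectin also labels other membranes, so confirm some of the structures with TSPAN4.
6. Collect confocal stacks starting at the glass, covering the length of each trail, including its branch points and tips. Take both small triangular migrasomes and large rounded ones, and log detached ones separately.
7. Measure background-corrected integrin signal at each migrasome base and on the adjacent fibre. Normalise both to the membrane stain so that extra membrane is not mistaken for enrichment.
8. Summarise the ratio of base to fibre signal for each cell, and check that the pattern holds across three independent experiments.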